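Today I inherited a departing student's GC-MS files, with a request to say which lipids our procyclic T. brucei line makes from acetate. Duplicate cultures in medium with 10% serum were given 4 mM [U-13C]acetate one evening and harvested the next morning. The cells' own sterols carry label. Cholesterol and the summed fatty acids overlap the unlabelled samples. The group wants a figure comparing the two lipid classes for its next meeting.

Normally I would rank the classes by enrichment, but that confuses a labelled fraction with an amount incorporated. Fatty acids outweigh sterols roughly five- to tenfold, so equal input could disappear into their natural 13C.

I will divide independently estimated tracer carbon by pool carbon. If that is near control scatter, I need [1-14C]acetate labelling, transesterification and TLC. My figure will then show band dpm divided by medium dpm per nmol of total acetate, per hour per 10^8 cells. Until then, I will mark fatty acids as below detection.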